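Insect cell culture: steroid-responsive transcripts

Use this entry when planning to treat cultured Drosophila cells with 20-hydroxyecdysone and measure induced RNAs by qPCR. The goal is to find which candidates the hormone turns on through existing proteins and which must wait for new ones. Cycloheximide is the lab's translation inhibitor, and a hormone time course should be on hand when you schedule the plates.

1. Harvest at each transcript's first rise and again later. In endothelin-stimulated neonatal rat cardiomyocytes, cycloheximide partly inhibits some transcripts at 1 h but leaves no clear difference at 2 h. The pattern is not established in fly cells, so treat late resistance alone as inconclusive.
2. Include untreated, hormone-only, drug-only and combined wells both times, because the drug itself can alter RNA levels.
3. Run three independent replicates to distinguish partial inhibition from noise.
4. Record induction that resists the drug at both harvests as immediate early, and withhold that label from candidates inhibited early.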